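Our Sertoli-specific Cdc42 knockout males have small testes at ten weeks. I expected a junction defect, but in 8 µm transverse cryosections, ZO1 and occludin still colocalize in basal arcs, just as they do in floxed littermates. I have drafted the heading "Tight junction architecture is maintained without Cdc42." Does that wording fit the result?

It goes too far. Transverse sections catch the junctional network on edge, where even badly fragmented junctions can give colocalized basal arcs. For now, say only that both proteins remain near the basement membrane.

To test architecture, tease out fresh seminiferous tubules, fix them and stain them whole for ZO1. Acquire confocal stacks from the surface through the junctions, and project them without the far wall. Compare several regions per mouse for continuous cell outlines versus disconnected pieces. Littermate tubules prepared alongside must show a connected network.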